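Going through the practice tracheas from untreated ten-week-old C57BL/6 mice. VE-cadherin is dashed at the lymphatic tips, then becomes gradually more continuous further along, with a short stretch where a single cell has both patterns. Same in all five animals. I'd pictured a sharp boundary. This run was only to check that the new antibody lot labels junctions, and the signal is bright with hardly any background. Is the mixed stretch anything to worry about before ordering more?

No, that is normal anatomy, so go ahead and order. The dashed buttons of initial lymphatics give way gradually to continuous zippers towards the collecting vessels. A cell in the transition can show both because each of its borders is formed with a different neighbour.

Bright junctions, little background and the same pattern in five animals are just what you want from a lot test. Ask for the same lot number, and save an image with the dilution and microscope settings as your reference for the next one.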